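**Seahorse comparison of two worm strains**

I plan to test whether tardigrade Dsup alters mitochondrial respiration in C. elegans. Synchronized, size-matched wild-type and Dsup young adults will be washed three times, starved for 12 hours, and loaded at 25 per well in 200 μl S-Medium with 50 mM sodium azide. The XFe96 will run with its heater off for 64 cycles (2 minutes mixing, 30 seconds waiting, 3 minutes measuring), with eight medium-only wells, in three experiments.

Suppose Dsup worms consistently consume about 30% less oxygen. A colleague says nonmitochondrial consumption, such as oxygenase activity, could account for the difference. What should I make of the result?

Suppose the conclusion that Dsup lowers mitochondrial respiration proved wrong, despite clean blanks, matched sizes and three agreeing experiments. The cause would have to be something shared by every worm well that changes what oxygen consumption means. The loading medium supplies it: 50 mM sodium azide inhibits cytochrome c oxidase, and concentrations of this order are used in worm respirometry specifically to shut down mitochondrial respiration and define the nonmitochondrial remainder.

Ordinarily, the colleague's explanation would be a stretch. If nonmitochondrial processes account for roughly 10 to 20% of uninhibited consumption, even abolishing them could not lower the total by 30%. Here, however, azide is present from the start. It acts within minutes, while 64 cycles of 5.5 minutes last almost six hours. Nearly the whole recording therefore comes from poisoned, possibly dying worms. What remains is azide-resistant oxygen use, including oxidases and oxygenases, plus any respiration that escapes inhibition. A 30% difference in that small residue could be only a few percent of normal consumption, and could also reflect different azide uptake or tolerance. Medium-only wells cannot reveal any of this.

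The 12-hour starvation is a lesser concern. It applies to both strains, but would make even an uninhibited measurement a comparison of fasted animals.

The result thus shows lower oxygen consumption under azide and does not establish any change in mitochondrial respiration. The colleague's explanation is quite plausible, although the responsible enzymes are unidentified. The experiment should be repeated with washed worms in azide-free medium, allowing only a short period for gut clearance unless fasting is of interest. Record several stable basal cycles, inject FCCP if maximal capacity is wanted, and inject azide last. Basal consumption minus the post-azide plateau, normalized to the worms counted in each well, is the mitochondrial rate to compare between strains.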